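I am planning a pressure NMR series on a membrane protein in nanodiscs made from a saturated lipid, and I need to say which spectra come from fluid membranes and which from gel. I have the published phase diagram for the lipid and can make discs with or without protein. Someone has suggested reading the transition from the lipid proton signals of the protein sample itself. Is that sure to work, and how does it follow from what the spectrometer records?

Yes, provided that your sweep passes through the transition, and the shape of the curve tells you whether it has.

Start with the origin of the signal. Acyl chains in a fluid bilayer move rapidly and give strong proton peaks. In the gel their motion is restricted, so the peaks broaden and lose height. If f is the fraction of the transition completed at pressure P, the observed intensity is approximately

I(P) = (1 − f) × I_fluid(P) + f × I_gel(P).

The intensity of either phase can drift with pressure, so a steady decline does not demonstrate a phase change. During gelation, however, f climbs from near zero to near one over a limited interval. This puts a sigmoidal step into I(P), with its inflection at the midpoint.

Next, consider whose f is being measured. It belongs to the lipids in the tube, while a published diagram describes lipid without protein. The two can differ substantially. In 10 nm DMPC discs at 25–35 °C, the small barrel OmpX raises the midpoint by about 600 bar. That figure is not established for other systems, but reading your own curve requires no assumed offset.

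The procedure follows from this reasoning.

1. Bring loaded and empty discs to a temperature at which both are fluid, so that f starts near zero. For DMPC, go above 25 °C.
2. Take a one-dimensional proton spectrum every 100 bar, after a 15-minute wait each time.
3. Plot acyl-chain intensity against pressure and find each inflection.
4. If there is none, repeat cooler when the signals remain strong, or warmer when they begin weak.
5. Where the midpoints coincide, use the empty-disc value for that temperature. Where they differ, label your protein spectra from the loaded curve, as mostly fluid before its drop and mostly gel after it.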